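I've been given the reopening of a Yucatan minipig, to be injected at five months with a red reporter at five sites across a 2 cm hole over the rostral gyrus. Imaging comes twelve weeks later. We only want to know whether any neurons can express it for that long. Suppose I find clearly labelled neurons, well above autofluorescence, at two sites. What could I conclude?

I'd be returning to an opening in growing bone, and a view that shifts can make whatever leaves it seem to have vanished. In these pigs, remodeling buries lateral cortex while sparing medial cortex, so my three unseen sites might be glowing under the rim.

That misleads only if the conclusion rests on an absence or a proportion. Mine rests on cells that I can see, and bone can't create those. Whether the other three are hidden or dark, the answer is yes. I'll keep the planned layout, image through the existing hole, and report that expression can last twelve weeks.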